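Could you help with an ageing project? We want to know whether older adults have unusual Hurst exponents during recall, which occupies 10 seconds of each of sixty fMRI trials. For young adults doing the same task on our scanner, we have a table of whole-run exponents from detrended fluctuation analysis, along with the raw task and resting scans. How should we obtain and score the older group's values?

Isolating a brief, recurring state means piecing a series together, and norms from continuous data may not transfer to it. The piecing can shift a scaling estimate, perhaps by reshaping the trial cycle or restricting the scales fitted. Scored against your table, older adults would probably look abnormally high even if age made no difference.

Joined phase-locked segments generally give exponents above the intact task run's, and close to those of segmented rest. Rebuild your norms from the raw scans. In both groups, cut 10 seconds from every recall onset and join the sixty pieces in order. Make a resting reference of equal length from shuffled 10-second pieces. Choose small scales where all the log-log plots are straight, then score each older adult's regions against the same regions in the spliced young data.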